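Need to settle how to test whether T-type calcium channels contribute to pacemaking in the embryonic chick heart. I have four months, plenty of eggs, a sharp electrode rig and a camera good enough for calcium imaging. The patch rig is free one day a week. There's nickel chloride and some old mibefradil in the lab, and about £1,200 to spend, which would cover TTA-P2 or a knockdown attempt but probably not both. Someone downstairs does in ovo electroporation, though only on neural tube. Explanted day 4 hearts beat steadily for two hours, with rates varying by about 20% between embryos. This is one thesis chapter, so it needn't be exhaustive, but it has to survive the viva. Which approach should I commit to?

Commit to TTA-P2 on explanted hearts, backed by sharp electrode recordings. Knockdown would mean developing cardiac electroporation in four months, and mosaic expression could leave untransfected cells setting the pace.

Use each heart as its own control, which takes care of most of that 20% variation. Keep the sinus venosus intact and hold 37 °C closely. After a stable 20-minute baseline, apply 0.1, 0.3, 1 and 3 µM for about 15 minutes each, then attempt washout. Interleave time-matched DMSO controls, starting with ten hearts per group and refining that from a pilot. Brightfield video is enough for rate.

Next, impale the pacemaker region at one effective concentration. Slower diastolic depolarisation is the evidence you want. If movement dislodges the electrode, use 5 to 10 µM blebbistatin, away from blue light.

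Your examiner will ask whether the drug is selective in chick, so spend the patch days on dissociated sinoatrial cells, showing that it blocks T-type current and spares L-type. Compare steps from −90 and −50 mV in sodium-free solution. Start this early, because it also makes a negative result defensible.

Nickel at 50 to 100 µM is useful support, though it is weak against Cav3.1. Skip mibefradil, which hits too many other channels. If rate barely changes, repeat under partial funny current block with ivabradine to test for redundancy.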